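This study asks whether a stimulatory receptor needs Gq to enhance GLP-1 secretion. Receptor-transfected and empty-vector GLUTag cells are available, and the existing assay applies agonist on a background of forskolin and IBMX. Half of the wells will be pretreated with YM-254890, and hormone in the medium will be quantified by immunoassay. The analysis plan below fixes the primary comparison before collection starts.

A quick reading would credit any fall under YM-254890 to the receptor's Gq coupling. Yet even 100 nM suppresses forskolin/IBMX-driven release without the receptor, and losing a third of overall secretion would mask an intact 50% boost.

Our stimulus will instead be 300 nM phorbol 12-myristate 13-acetate (PMA), which escapes this suppression. After confirming that PMA-only secretion is preserved and the agonist's effect is detectable, we will compute 100 × (PMA plus agonist / PMA alone − 1) separately for vehicle and inhibitor. A consistently smaller boost under inhibitor will count as support for Gq.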